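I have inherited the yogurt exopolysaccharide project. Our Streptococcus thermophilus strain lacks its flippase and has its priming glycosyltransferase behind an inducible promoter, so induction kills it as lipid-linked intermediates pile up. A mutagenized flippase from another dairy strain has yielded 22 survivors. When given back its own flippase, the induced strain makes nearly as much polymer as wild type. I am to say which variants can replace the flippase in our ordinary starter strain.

I should test every variant with the priming enzyme under native control, and plan for most possibly failing. The nearly normal yield was measured with an efficient flippase, so it cannot tell me how much extra burden a weak one will face. These hits may barely survive as it is.

First I will drop nonproducers and retransform the rest. I will compare polymer per cell mass, colony size and cell shape with both wild type and the selection strain carrying its own flippase. Low yield would warn of marginal function.

The deciding experiment needs a strain with native priming control and an inducible spare copy of the native flippase. Keeping the spare induced so that I do not select suppressors, I will put each variant at the flippase locus, retaining the promoter and ribosome-binding site. Then I will plate dilutions with and without inducer, alongside native and unmutated foreign controls, and score colony size and the ratio of uninduced to induced counts. Those that pass must still make polymer after I delete the spare. My report will list each background separately.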